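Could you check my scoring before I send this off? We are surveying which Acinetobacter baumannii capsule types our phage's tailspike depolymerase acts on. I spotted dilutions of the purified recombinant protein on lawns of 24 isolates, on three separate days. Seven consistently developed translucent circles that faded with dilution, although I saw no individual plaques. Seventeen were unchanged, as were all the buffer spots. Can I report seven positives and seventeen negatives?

Yes, report them as depolymerase activity on lawns.

Blank or plaque-free spots need more work when the question is whether a live phage infects A. baumannii. A phage can multiply in broth despite such results, so one passages a small dose with the strain and titrates it on a host where it plaques. You spotted purified protein, however. It has no genome and makes no progeny, so plaques are not expected, and serial transfer would merely dilute it.

I would finish in the ordinary way:

1. Score an isolate positive when it shows a reproducible translucent zone that is absent from its buffer spot.
2. For each of the seven, give the smallest amount of protein that produced a zone, with the range across days.
3. List the seventeen as "no activity detected", stating the highest amount applied, the medium and the incubation conditions.
4. Set those scores beside the capsule types to describe specificity.

Label the table as the enzyme's activity spectrum, since the host range of the whole phage is a separate question.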